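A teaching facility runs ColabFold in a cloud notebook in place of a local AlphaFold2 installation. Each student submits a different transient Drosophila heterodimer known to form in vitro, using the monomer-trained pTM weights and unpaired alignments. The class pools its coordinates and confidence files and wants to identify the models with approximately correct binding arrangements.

Misdocked models from these weights usually contain well-folded chains that often barely touch.

**Which score exploits this?** Interface energy does, since scant contact earns little favourable energy. Interface pLDDT rivals it only for recognising highly accurate poses.

**How is it obtained?** Remove clashes with Rosetta FastRelax, constraining backbone and side-chain coordinates without ramping. Compute cross-interface energy using InterfaceAnalyzer and REF15. Roughly −16 Rosetta units or below suggests correct docking.

**Will it always beat confidence?** It may not, as findings differ among laboratories. Check both scores and the cutoff against comparable experimental structures.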